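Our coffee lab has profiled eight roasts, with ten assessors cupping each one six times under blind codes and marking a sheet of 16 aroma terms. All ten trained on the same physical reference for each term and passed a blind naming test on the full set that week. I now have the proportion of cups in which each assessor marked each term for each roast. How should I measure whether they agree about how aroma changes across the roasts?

Each mark on such a sheet comes from two events: an assessor smells something, then chooses a name for it. When naming is personal, one assessor's "smoky" can be another's "burnt," and term-level correlations understate agreement. You would then calculate distances between roasts within each person's responses and correlate those. Your assessors, however, learned the same references and have just shown that they name them alike. You can compare their terms directly.

1. Arrange each assessor's proportions as eight roasts by 16 terms.
2. Subtract that assessor's mean for each term, so that generally popular terms do not pass for agreement about changes.
3. Calculate Pearson's r across the 128 matching cells for each of the 45 assessor pairs, and report the mean.
4. Obtain a jackknife confidence interval by leaving out one assessor at a time, since pairs share members.
5. Estimate chance by shuffling roast labels within assessors.

If agreement is low, compare random halves of each assessor's cups to check repeatability, then plot individual terms to locate the disagreement.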